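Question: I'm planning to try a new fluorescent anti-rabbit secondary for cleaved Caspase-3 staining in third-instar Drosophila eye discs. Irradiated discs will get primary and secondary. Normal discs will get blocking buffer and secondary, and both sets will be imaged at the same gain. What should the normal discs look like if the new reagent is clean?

Best answer: A bright induced sample beside a dark normal one can mislead, because seeing a strong response doesn't establish sensitivity to a subtle one. Caspase-3 can miss normal eye-disc death, which is why people measuring baselines should check Dcp-1 in their own discs, although its advantage varies between labs.

That error requires reading darkness as a measure of death. Your normal discs receive no primary antibody, so they test only background, and the primary's sensitivity never comes into it.

Expect faint autofluorescence with no distinct labeled cells. Run the test as planned, and if the irradiated discs label clearly while the secondary-only discs stay dark, go ahead and use the new secondary.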